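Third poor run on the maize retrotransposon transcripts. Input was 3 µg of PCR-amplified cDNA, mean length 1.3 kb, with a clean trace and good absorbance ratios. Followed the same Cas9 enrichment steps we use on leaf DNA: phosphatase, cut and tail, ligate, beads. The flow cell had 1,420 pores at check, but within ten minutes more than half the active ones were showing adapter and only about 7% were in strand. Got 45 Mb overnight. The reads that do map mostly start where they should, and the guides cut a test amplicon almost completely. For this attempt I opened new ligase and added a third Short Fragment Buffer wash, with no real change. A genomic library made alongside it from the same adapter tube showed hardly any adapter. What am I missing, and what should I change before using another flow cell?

The likeliest culprit is adapter joined by one strand to uncut cDNA. Phosphatase leaves 3′ hydroxyls, which apparently still get tailed and ligated. These molecules survive washing, but the motor strand is unjoined and reads as adapter alone. Your input has about 7 pmol of ends, over twenty times more than equal amounts of 30 kb DNA.

First block 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer (37 °C, two hours). Inactivate (75 °C, 20 minutes), purify, dephosphorylate and cut. Bound Cas9 shields one cut end, so digest it with thermolabile protease and heat-inactivate before tailing separately.

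Pilot about 500 ng against an unblocked aliquot on a washed flow cell, looking for almost no adapter and more target reads. Check target abundance by qPCR first, because scarce transcripts will limit yield regardless.

If targets are rare or blocking fails, switch to hybridization capture and ordinary ligation, which also tolerates divergent retrotransposon copies.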